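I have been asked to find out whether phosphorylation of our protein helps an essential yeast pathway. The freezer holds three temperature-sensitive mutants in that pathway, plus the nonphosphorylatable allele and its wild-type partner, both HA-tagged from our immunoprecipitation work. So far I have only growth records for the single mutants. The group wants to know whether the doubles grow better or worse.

I could mate these today, but what would I be crossing? That allele carries both the substitutions and HA. My first thought is that the HA wild type covers me. It doesn't, because a tag could be harmless on the normal protein and matter on the mutant. Even the direction could be wrong: net1-6cdk reportedly worsens mitotic exit mutants when tagged, yet suppresses them untagged. That is one allele, with partly unpublished evidence, but direction is my entire question.

So I will rebuild first. I'll amplify the mutated region without HA, put a counterselectable cassette into the native locus, and replace it with that fragment, using a diploid if disruption impairs growth. I'll sequence the whole gene, since some sites may not transfer, and confirm the native stop codon and the allele's known defect.

Then I'll cross, germinate at 23°C and genotype. I'll spot tenfold dilutions of several independent doubles beside single-mutant siblings, below and above each growth limit. If the answer conflicts with earlier work, I'll compare wild type and mutant, each with and without HA.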